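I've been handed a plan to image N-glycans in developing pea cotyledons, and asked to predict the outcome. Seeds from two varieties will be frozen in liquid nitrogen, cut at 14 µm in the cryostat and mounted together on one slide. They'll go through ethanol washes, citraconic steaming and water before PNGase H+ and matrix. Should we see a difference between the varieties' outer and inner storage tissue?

Slide-to-slide variation would be the usual objection, but both varieties share one slide.

What bothers me is that nothing fastens the molecules of interest in place before they are bathed, dried and offered to an enzyme. In any such procedure the signal reports what stayed behind and could be reached, which may be a tiny part of what was there.

In this case the seed glycoproteins have to stay, and PNGase H+ has to reach their glycans. Fresh-frozen soybean nodule sections can fail outright at this, probably through leaching or inaccessibility after dehydration. Peas are a different material, and labs haven't all had the same experience, so I can't promise a failure. Still, I suspect sparse or empty maps, and two empty maps could be misread as two identical varieties. I can't forecast the biological difference until that is settled.

I'll recommend formalin fixation and paraffin embedding as our starting method for plant N-glycan images. The seeds can still be frozen at harvest, provided that they then spend 24 hours in 10% formalin before embedding. We'll cut at 7 µm, dewax, rehydrate and steam for 30 minutes near pH 3. I'm also striking out the water step after steaming. Drying directly keeps the section acidic, and this enzyme is happiest near pH 2.6. As a check, I'll take one cotyledon through each preparation and compare their on-tissue glycan counts. If even the fixed one is near zero, I'll examine fixation, retrieval and acidity first.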